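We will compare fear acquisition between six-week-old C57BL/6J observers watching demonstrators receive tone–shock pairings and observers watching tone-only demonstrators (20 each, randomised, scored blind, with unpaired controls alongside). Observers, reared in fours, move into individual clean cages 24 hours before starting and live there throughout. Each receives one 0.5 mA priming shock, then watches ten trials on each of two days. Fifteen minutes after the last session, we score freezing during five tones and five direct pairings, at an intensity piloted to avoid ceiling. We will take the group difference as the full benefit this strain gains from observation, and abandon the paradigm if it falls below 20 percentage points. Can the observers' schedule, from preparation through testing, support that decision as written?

The decision depends on an observer attending to a distressed demonstrator, attaching that distress to the tone, and expressing the association at test. Because a small difference will end the project, anything that weakens this sequence matters most.

The priming shock could produce generalised freezing, but both groups receive it and the test intensity has been piloted to leave headroom. Twenty tone-only exposures could slow later conditioning in the controls. That would enlarge the difference, so it would not cause a false abandonment, and the unpaired controls will help with its interpretation. Testing after fifteen minutes leaves little time to consolidate the last session, but the first has had a night, and short-term memory can support freezing. The delay is adequate for a question about acquisition.

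The housing is harder to dismiss. These are adolescents, reared in fours, that lose their companions and familiar bedding a day before training and have been alone for about two days by the test. Separation at this age can alter arousal, social attention and fear learning, so the preparation acts on the very capacity being measured.

Housing both groups identically does not remove the problem. A general shift in freezing would subtract out, but a change in responsiveness to another mouse's distress would chiefly affect the group that watches shocks. Randomisation, blinding and unpaired controls cannot reveal this, because every observer is isolated. The size of the effect is unknown, and brief separation might even heighten social interest. Still, a benefit of 25 points reduced to 15 would reverse the decision, and nothing in the plan excludes that.

Keeping companions together carries its own risk, since they may transmit or buffer fear. Housing them by treatment prevents transfer between groups, though it makes cage mates statistically dependent.

As written, the schedule measures the benefit in recently isolated adolescents and cannot establish the strain's full benefit. I would keep observers with familiar cage mates throughout, separating them only for sessions, and randomise and analyse by cage, with enough cages to resolve the 20-point threshold. The priming, training and test timing can stay as planned.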